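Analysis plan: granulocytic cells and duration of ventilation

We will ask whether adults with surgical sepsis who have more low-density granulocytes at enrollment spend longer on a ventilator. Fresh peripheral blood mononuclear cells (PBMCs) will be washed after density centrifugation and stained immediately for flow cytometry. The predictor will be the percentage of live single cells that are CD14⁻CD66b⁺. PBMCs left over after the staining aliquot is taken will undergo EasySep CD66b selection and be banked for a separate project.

Calculate the predictor directly from the planned gate. For each patient, divide the number of live, single CD14⁻CD66b⁺ events by the number of all live single cells, and multiply by 100.

Cell identity becomes a problem when everything retained by CD66b beads is treated as granulocytic. In adults with surgical sepsis, EasySep CD66b selection of fresh PBMCs retains CD14⁺ monocytic cells with low CD66b as well as granulocytic cells with high CD66b. A count of that product therefore includes two populations.

Our measurement is made on an aliquot taken before selection, and its gate requires cells to be CD14-negative. The CD14⁺ monocytic cells cannot enter the numerator, whatever their CD66b signal. The banked material contributes no data to this analysis, so its composition has no bearing on the predictor.

No additional staining or correction is required. We will report the percentage as low-density granulocyte frequency and relate it to time to extubation, treating death as a competing event.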